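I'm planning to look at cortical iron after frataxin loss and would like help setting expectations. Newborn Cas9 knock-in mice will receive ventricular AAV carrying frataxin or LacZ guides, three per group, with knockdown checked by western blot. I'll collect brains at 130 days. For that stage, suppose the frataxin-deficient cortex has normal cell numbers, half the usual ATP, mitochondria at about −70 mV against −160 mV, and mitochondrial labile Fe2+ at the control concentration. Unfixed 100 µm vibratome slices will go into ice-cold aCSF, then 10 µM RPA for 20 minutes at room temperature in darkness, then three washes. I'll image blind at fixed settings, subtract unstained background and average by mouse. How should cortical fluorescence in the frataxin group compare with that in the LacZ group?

RPA is quenched by labile Fe2+, so the obvious expectation is that equal mitochondrial iron and equal cell numbers will give equal fluorescence, with dimming only if iron rises.

That requires both groups to load the same amount of dye. RPA is a lipophilic rhodamine cation, drawn into mitochondria by their membrane potential. At room temperature, equilibrium accumulation changes about tenfold for every 59 mV, so the 90 mV gap between your groups corresponds to roughly thirtyfold less accumulation in the frataxin-deficient mitochondria. Twenty minutes of loading may not reach equilibrium, and membrane binding, background and any untransduced cells will narrow the contrast, so the images need not differ by that factor. Even so, the effect is far too large to ignore, and washing will tend to strip dye more readily from depolarized mitochondria.

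Blinding, fixed settings and subtraction of unstained background cannot correct this, because the loading difference follows the treatment. More mice would only measure it more precisely. It also pushes in exactly the direction you would expect from iron accumulation after frataxin loss.

To separate the two, stain adjacent slices with RPAC, the iron-insensitive analogue, and check polarization with TMRM at a non-quenching concentration. Then measure RPA in the same fields before and after a membrane-permeant iron chelator such as pyridoxal isonicotinoyl hydrazone. Expressing the initial signal as a fraction of the dequenched signal largely accounts for loading, provided enough dye is present and it is not leaking away. If the frataxin slices barely load, you will need an iron measurement that does not depend on potential.

Expect the frataxin cortex to be markedly dimmer than the LacZ cortex despite identical labile Fe2+. It should remain dimmer after chelation, and RPAC should be dim too, identifying reduced dye uptake as the cause.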